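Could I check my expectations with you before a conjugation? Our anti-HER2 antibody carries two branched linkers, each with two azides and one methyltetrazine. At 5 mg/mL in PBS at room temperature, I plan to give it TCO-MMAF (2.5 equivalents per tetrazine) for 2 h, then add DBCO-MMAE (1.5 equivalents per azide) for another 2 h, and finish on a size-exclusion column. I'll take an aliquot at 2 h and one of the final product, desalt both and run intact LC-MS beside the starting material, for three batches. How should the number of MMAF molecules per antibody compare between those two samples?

At 5 mg/mL, the antibody is about 33 µM, giving 67 µM tetrazine and 133 µM azide. TCO-MMAF starts near 167 µM. With a rate constant of roughly hundreds to thousands per molar per second, methyltetrazine ligation should finish within minutes. Some TCO may isomerise to the unreactive cis form, but about 60% would have to be inactive before it became limiting, which is unlikely with sound stock in thiol-free PBS.

About 100 µM TCO-MMAF remains during the second step, and strained alkenes can add to azides. This could attach extra MMAF at sites intended for MMAE. However, at a rough rate constant of 0.01 per molar per second, less than 1% of the azides would react in 2 h, or about 0.03 MMAF per antibody. Competition from DBCO reduces that further. The reaction would need to be around ten times faster to shift the average appreciably.

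DBCO-MMAE might also be suspected of occupying tetrazine sites, but bulky DBCO reacts negligibly with methyltetrazine, and those sites will already be filled. It has no plausible route to displacing MMAF from a conventional TCO adduct under these conditions.

The MMAF count should therefore be essentially the same in both samples, close to two per antibody. The 2 h aliquot should show two TCO-MMAF additions, each with loss of nitrogen (28 Da). The final product should retain both and gain up to four MMAE. Azide coupling is slower and may leave some species with fewer than four MMAE after 2 h, but these should still carry two MMAF.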